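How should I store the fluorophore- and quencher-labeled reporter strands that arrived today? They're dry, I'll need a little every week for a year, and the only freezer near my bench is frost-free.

Dissolve them, split them into small aliquots, and keep the year's supply in a manual-defrost −20 °C or a −80 °C freezer, even if it's down the corridor. Keep the aliquot you're using in the dark at 4 °C, where labeled DNA is fine for a month. That means one trip a month and avoids the frost-free freezer, whose warming cycles encourage evaporation and partial thawing.

Spin the tubes before opening, then dissolve each strand to 100 µM in nuclease-free 10 mM Tris with 0.1 mM EDTA. That takes 10 µL per nmol, using the amount printed on each tube. Use pH 8 for fluorescein and most other labels, but nearer pH 7 for Cy3 or Cy5, which keep less well in alkaline solution. Leave them for 15 minutes in the dark, vortex and spin again. Check the concentration by A260 using the supplier's extinction coefficient, which should include the label.

Make twelve monthly aliquots and a few spares in low-binding tubes, preferably with gasketed screw caps, and store them in an opaque box. Aim for at least 10 µL each so that evaporation matters less, diluting to 10 or 20 µM if necessary. Make nanomolar dilutions on the day, since they lose material to the plastic.

If the strands form a reporter duplex, you can anneal a batch in your usual salt-containing buffer, with 10 to 20% excess quencher strand, and aliquot that instead. This keeps the background more consistent from week to week. Record the quenched and fully opened signals now, so that you have a reference if you later suspect deterioration.

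If the frost-free freezer really is your only option, put the tubes in a prechilled benchtop cooler or an insulated box with gel packs, at the back and away from the door. That damps the temperature swings and should see DNA through the year. There's no rush today, as the dry tubes will be fine for weeks in a dark fridge.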